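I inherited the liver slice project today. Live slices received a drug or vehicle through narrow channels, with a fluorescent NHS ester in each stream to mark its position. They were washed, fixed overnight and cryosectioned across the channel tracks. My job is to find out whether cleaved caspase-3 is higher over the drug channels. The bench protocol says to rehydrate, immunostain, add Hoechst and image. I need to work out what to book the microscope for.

Will the tracks survive rehydration? If Hoechst or SYTOX Green had marked them in the live tissue, I would need dry images first, since those dyes can spread to all nuclei when sections get wet. But our marker is an NHS ester, covalently attached to proteins, so it will stay put. Hoechst only comes in at the end and carries no delivery information. One session after staining will do. I'll follow the protocol, image all colors together, and compare the caspase-positive area fraction in equal strips over drug and vehicle channels.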